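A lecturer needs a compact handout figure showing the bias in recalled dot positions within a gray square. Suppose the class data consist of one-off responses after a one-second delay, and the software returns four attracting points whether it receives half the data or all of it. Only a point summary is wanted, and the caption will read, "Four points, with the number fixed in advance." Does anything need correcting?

Nothing is wrong, since the software returns the number it was given. Presetting causes trouble when the number or form of the regions is the question. Responses relayed between people form clusters toward edges and vertices that outnumber the classic prototypes, and describing those takes a full density from such chains. This handout claims no discovered count, and four prototypes give a good point approximation on a simple shape. Fit the four locations to all the shown and recalled positions, plot them on the square, and keep the caption as written.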